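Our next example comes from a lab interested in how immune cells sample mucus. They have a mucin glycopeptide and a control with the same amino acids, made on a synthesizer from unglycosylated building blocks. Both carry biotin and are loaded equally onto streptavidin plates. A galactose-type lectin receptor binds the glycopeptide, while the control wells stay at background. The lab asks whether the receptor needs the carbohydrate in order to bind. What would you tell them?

Ask how the control was made. When people make one by treating a complex glycoprotein with periodate, some inner sugars survive and may become more accessible, so one lectin can bind better while others bind worse. But this control came off a synthesizer and never carried any sugar. There is nothing to survive and nothing to expose. So do the ordinary thing: subtract the streptavidin-only background and compare the two signals. With equal loading and binding only to the glycopeptide, you can tell them that recognition requires its glycosylation.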